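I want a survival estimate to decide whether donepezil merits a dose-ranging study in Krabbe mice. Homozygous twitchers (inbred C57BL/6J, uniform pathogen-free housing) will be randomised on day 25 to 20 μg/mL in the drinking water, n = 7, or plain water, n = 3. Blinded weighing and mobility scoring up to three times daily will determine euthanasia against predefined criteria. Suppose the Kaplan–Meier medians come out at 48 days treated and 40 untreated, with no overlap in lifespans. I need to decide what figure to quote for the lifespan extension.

Let's put the arithmetic up first: 48 minus 40 is 8 days, or 20% of the control median. Now we ask whether the methods behind that number suit these mice.

Drinking-water dosing assumes an animal that can reach the spout and drink steadily. Twitchers develop tremor and hindlimb weakness, so their intake will probably fall late in the disease. That makes the delivered dose uncertain, but it would tend to reduce a benefit, and our comparison still measures the effect of offering 20 μg/mL from day 25.

Kaplan–Meier analysis relies on a consistently defined event, and ours is euthanasia. Could a cholinesterase inhibitor improve mobility scores without slowing demyelination? It could, but to explain the whole gap it would have to hold off the criteria for eight days in a rapidly progressing disease, with weight also being monitored. That would itself be a benefit worth following up, so it limits our claims about mechanism while leaving the decision intact. Checks up to three times daily keep the timing error well below eight days.

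Finally, three controls would be thin support in a variable population. Here we have inbred mice with the same mutation in uniform housing, and a 40-day median is typical for untreated twitchers. With random allocation and no drug effect, the chance that the controls would be the three shortest-lived is 1 in 120, or about 0.017 two-sided. The direction is well supported, although the size is imprecise.

So we quote an 8-day, or 20%, extension in median survival to the humane endpoint, stating 48 versus 40 days, n = 7 and 3, and both ranges. That justifies a dose-ranging study, in which we should measure water intake and allow for the true effect being a few days smaller or larger.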